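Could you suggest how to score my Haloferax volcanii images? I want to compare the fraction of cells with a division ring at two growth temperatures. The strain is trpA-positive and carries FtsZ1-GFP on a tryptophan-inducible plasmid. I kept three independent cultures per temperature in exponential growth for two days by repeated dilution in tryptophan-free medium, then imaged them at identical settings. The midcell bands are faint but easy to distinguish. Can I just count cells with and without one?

Yes, counting is appropriate here. It becomes misleading when a stable, polymerizing fusion builds up in stationary phase or under continuous induction. Uninduced stationary cells can then have foci as often as induced cells, although theirs are multiple, small and about a tenth as bright. Those spots clear after roughly 12 hours of growth, whereas the single bright foci of induced cells often remain and are probably aggregates. Your cells have been growing exponentially for two days without tryptophan, so neither circumstance applies.

Define a ring as a band crossing the cell at its middle, and write that rule down before scoring. Hide the temperature labels, choose cells from the transmitted-light image, and score every intact cell lying wholly within the field. For each culture, divide the number of cells with a ring by the total scored. Plot the three fractions for each temperature and compare them, treating the culture as the replicate. You can use the images you already have.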